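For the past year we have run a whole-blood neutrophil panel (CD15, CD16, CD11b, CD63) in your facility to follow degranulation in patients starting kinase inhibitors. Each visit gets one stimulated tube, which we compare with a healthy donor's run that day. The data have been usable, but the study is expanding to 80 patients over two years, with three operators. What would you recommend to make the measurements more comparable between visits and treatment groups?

I'd add an unstimulated tube at every visit and replace the daily healthy donor as your reference, because donor variation currently enters every comparison.

1. Report resting and stimulated values and their difference, relative to each patient's pretreatment visit. Kinase inhibitors may lower resting CD63, and this separates an altered baseline from altered responsiveness.
2. Fix the anticoagulant, time from draw to stimulation (ideally under two hours) and sampling time relative to dosing. Record steroids, G-CSF and infections.
3. Use single-use stimulus aliquots and one timed protocol at 37°C. Reserve large antibody lots, and compare old and new lots side by side.
4. Set the cytometer to fixed bead targets each day, and stain a stabilized blood control to track drift. Keep a few returning healthy donors as periodic checks on stimulation.
5. Have all three operators process the same blood before starting and every few months, and spread treatment groups across operators.
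6. Use one gating template, blinded to treatment. Avoid a tight CD16 gate, since activation causes shedding, and consider adding Siglec-8 to exclude eosinophils.
7. Freeze plasma from resting and stimulated aliquots. CD63 also travels on other vesicles and may understate inhibition of release more for some drugs than others, so check it against MPO by ELISA in a subset of each group before ranking treatments.

Before switching, run the old and new protocols together on about ten samples to see whether your first year's data can be pooled with the rest.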